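A neuroanatomist would naturally assume that a marker labelling nearly all astrocytes at one spot will do so nearby. Yet S100B, which performs well at the midline of the mouse corpus callosum, is missing from many astrocytes farther to the side. Counts there fall short despite excellent staining.

Scabies microscopy has a comparable gap. A reader trained to find whole mites, eggs and fecal pellets may pass over severed legs and split shells as debris, and so record a thoroughly searched slide as negative. In both cases, a criterion that fits the familiar form silently excludes others.

**Worked case**

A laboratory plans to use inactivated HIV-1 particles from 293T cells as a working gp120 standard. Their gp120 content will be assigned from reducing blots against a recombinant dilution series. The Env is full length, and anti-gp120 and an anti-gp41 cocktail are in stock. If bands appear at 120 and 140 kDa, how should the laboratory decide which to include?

It is tempting to include whatever the cocktail leaves unstained, but that trusts a detector beyond its demonstrated range. Free gp41 corresponds to the midline astrocyte or whole mite, and uncleaved gp160 to the overlooked form. Because anti-gp120 still sees that form, it would be misfiled, and the standard's gp120 content overstated.

Cocktails can stain free gp41 strongly and miss probable gp160 near 140 kDa. The cause is unknown, and closer reading, which helps with mites, cannot supply a missing signal. Probe the membrane-proximal external region with 2F5 at 2 µg/ml, after confirming its epitope, alongside gp160 and Env-free controls. Seek support from complete PNGase F digestion, which should leave products near 60 and 90 kDa. If these checks support precursor, count only the lower band.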